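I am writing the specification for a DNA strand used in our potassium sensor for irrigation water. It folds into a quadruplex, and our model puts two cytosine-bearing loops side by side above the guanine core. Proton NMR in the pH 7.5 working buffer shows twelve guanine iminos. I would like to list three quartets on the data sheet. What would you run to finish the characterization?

Those neighboring cytosines could pair, and their protonation exchange could hide all four iminos of a fourth quartet beneath them. Cooling may not stop this. Record the already folded strand at several pH values from 4.5 to 9.4, including 5.0 and 5.8, without reannealing. Where intensity peaks, divide one conformer's Hoogsteen imino area by four times its one-proton area. That quartet count holds at pH 7.5 only if the aromatic fingerprint and conformer ratios persist. Evidence for the effect is limited, so see whether signals actually return.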